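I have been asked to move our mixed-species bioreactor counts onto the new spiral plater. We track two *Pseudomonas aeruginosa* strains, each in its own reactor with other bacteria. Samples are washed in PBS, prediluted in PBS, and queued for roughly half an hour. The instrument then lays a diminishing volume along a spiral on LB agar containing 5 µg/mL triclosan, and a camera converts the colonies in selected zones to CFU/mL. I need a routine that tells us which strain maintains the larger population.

First I will load the plater with Vogel–Bonner minimal (VBM) agar, leaving out triclosan. The queue gives the cells about the PBS exposure that can make *P. aeruginosa* grow poorly on LB-triclosan while remaining viable. Automation does nothing to prevent that. I could lose a quarter to three quarters of the colonies, unequally between strains, and rank the reactors wrongly. VBM selects by nutrition and lets those cells grow.

The loss also seems to depend on crowding. A spiral runs from dense to sparse on one plate, so different zones might give different answers, and I cannot trust a single calibration factor in the software.

If the group insists on triclosan, I will switch the wash, resuspension and every dilution to LB broth. I would then chill the samples and shorten the queue so that they do not multiply.

My routine will have five steps.

1. I will split three independent pure cultures of each strain between PBS and LB, run them through the real queue at its real temperature, and plate on plain LB and the selective medium. I want the combination where selective count divided by plain count is about one.
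2. I will plate the community without *P. aeruginosa* to see whether anything else grows.
3. I will resuspend washed samples in their starting volume, make tenfold predilutions at 20 µL into 180 µL, scaled up to fill the sample cups, and run several.
4. I will calculate CFU/mL as colonies in the counted zones × predilution factor ÷ mL deposited in those zones.
5. I will check that predilutions differ about tenfold and that zones agree after allowing for volume. An abrupt collapse on triclosan means rerunning on VBM.

The evidence for this effect is limited, and I know of none from spiral plating, so my own ratios will decide. With the mechanism unexplained, I would test saline in the same way before using it.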